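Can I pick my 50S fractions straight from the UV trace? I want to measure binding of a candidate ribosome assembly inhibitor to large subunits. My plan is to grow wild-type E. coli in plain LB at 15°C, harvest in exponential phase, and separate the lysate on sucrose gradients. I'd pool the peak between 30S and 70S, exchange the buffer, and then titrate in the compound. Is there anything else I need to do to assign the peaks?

Yes, pick them from the trace. Their order is enough for this preparation.

Position becomes unreliable when living cells have been exposed to a drug and you want to interpret an extra peak. For example, vancomycin gives cold-grown E. coli an unidentified particle around 40S, where large-subunit precursors also run, even though its target is the cell wall. That rests on a single growth condition, but it is why experiments on treated cultures need an unrelated antibiotic for comparison and further work on the particle itself.

Your compound first meets the ribosomes after you have collected them. The cells are untreated wild type, which accumulate very little 50S precursor even in the cold, and nothing added later can change the gradient you have already run. An antibiotic control culture or a washout experiment would therefore answer no question you have.

Reading from the top of the tube, pass the slowly sedimenting material and assign 30S, 50S and 70S as usual. Pool the central 50S fractions to limit carryover from the neighbors, exchange the buffer and start your titration.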